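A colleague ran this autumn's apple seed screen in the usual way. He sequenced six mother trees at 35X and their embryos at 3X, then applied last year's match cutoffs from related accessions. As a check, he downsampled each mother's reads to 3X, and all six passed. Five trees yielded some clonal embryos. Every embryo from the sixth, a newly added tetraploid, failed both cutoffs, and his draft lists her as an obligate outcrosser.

The downsampled reads came from the very library that defined each mother, so they cannot reveal disagreement between libraries. In some genotypes, background mismatch is large enough to resemble outcrossing, even when comparable relatives behave well. He should withhold the sixth tree's label and sequence one to three fresh libraries per mother at 3X, following the embryo protocol. If hers agree with the rest, the cutoffs stand. If they score low, he should model her separately, rescore her embryos against that baseline, and check this autumn's seeds by flow cytometry.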